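When does a blank stop representing a sample?

In flow cytometry, cells count as positive when their glow exceeds a threshold. The inhibitor trans-Ned 19 adds fluorescence of its own, so treated negative cells can cross a threshold set without it. The drug then seems to activate a reporter gene.

In NMR of fecal extracts, a peak's area measures a metabolite. A broad background, probably from leftover macromolecules, differs between samples and gets counted in that area, overstating concentrations.

In both, something besides the target changes the reading by an amount that the routine correction misses.

Exercise

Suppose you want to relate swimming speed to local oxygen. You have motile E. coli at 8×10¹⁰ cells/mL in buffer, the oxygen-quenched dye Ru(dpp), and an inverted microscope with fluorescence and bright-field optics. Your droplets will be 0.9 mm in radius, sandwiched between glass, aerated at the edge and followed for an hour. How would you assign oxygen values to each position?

Solution

Ask what else could change brightness from place to place, since a calibration will translate that into oxygen too. Beyond about 300 µm from the edge, oxygen runs out, and the cells stop swimming and settle. Like the drug and the broad background, this sediment contributes to the reading. Unlike them, it removes signal, by scattering. Dimmer means more oxygen, so motionless cells would appear to be aerated.

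Subtracting a background cannot restore lost light. Nor does the cytometrist's remedy of dose-matched controls transfer directly, because well-mixed standards have no sediment even at matched density.

Instead, trace the dense core in bright field in every frame, verify at high magnification that its cells are still, and label it inferred anoxic. In the motile shell alone, divide background-corrected intensity by the air-saturated signal to obtain F. For linear quenching, fractional saturation is (F₀/F − 1)/(F₀ − 1), where F₀ is the anoxic standard's value.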